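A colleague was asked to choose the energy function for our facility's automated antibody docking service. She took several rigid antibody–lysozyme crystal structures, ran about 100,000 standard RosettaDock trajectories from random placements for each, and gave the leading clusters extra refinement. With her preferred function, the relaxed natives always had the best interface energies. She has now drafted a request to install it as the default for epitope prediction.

Installation should wait, because a defective function could produce these same results. Short trajectories stay near their starting placements, so deeper wrong funnels may remain undiscovered. Extra refinement cannot reach them, and agreement between half-runs would not exclude them.

She should first collect rival poses through coarse replica-exchange docking, which lets partners repeatedly separate and rebind. She should then refine the retained poses broadly, treating the natives identically. Provisional approval requires independent simulations to populate the same regions, with natives still clearly lowest. Any distinctly deeper false basin fails that target.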